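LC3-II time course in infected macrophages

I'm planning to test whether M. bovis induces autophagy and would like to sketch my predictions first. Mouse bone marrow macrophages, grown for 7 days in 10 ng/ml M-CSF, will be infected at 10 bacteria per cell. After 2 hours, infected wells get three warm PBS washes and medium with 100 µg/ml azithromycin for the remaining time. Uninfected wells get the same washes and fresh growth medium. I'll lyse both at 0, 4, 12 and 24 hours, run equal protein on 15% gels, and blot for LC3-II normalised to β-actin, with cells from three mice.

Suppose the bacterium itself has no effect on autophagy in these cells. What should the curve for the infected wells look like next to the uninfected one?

For the first two hours, a macrophage in an infected well takes up bacteria that, by assumption, leave autophagy unchanged. The warm washes may disturb it briefly, but uninfected cells experience the same thing. Their histories then diverge, because only the infected cell receives azithromycin, at roughly 130 µM.

Azithromycin is a weak base that enters acidic compartments, becomes protonated and is trapped. Over minutes to hours, the cell's lysosomes accumulate it, lose acidity and degrade their contents poorly. This dose is well within the range that impairs autophagic clearance. The cell keeps making autophagosomes, but their LC3-II, normally destroyed in lysosomes, now builds up. By lysis, it is a drug-loaded cell with stalled turnover, which normalising to β-actin cannot correct.

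The bacterium could also block clearance in a real infection, and a single LC3-II band would not distinguish that from induction. The premise excludes this possibility, but the drug produces the same appearance.

The curves should therefore start together, provided time zero precedes drug exposure, and then separate. LC3-II in infected wells will probably be higher by 4 hours and substantially higher, plausibly severalfold, at 12 and 24 hours, while the uninfected curve stays comparatively flat. This would mimic bacterial induction of autophagy. Both arms need identical medium, preferably with azithromycin omitted or replaced by a low dose of amikacin, since a shared lysosomal block could mask a real effect. Paired wells with and without bafilomycin A1 for the final two hours would then distinguish increased formation from reduced clearance.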